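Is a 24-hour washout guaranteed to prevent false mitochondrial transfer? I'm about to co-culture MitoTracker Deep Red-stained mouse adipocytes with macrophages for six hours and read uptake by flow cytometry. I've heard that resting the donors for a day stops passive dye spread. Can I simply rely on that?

No. It virtually eliminates passive staining from human brain pericytes or endothelial cells to astrocytes, but it is unproven for your cells or for flow cytometry. Test it by collecting six-hour conditioned medium from washed adipocytes rested for 1 or 24 hours. Filter it, add it to macrophages, and compare with unstained-donor medium on your cytometer. If the 24-hour sample stains, reduce the dye, extend the rest or label genetically. Otherwise, go ahead with the day's rest, and back up key findings with a fluorescent protein targeted to mitochondria.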